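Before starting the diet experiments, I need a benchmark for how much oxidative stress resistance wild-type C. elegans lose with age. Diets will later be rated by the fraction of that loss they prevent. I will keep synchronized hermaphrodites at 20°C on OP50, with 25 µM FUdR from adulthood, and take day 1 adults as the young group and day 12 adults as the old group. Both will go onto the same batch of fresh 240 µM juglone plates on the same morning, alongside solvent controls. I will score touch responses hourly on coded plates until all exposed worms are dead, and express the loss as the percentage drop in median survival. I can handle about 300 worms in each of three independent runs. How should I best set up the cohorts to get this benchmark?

Every diet will be rated against this loss, so the young group has to represent the resistance that worms actually have to lose. Does day 1 do that? These animals have only just finished their last moult and are still growing. Survival on juglone depends on body size and cuticle permeability as well as detoxification, so it could rise for several days even while some stress responses weaken. Two ages cannot distinguish a steady decline from a rise followed by a fall.

Other worries seem smaller. Juglone loses potency in plates, but one fresh batch on one morning gives every age the same exposure history, although the percentage will remain specific to this assay. Solvent controls will reveal old worms dying from handling, and coding protects the touch scoring. FUdR can alter stress resistance, but the benchmark applies if the diets use it too. Most wild-type worms should still be alive on day 12 at 20°C, which limits selection for hardy survivors.

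The choice of young reference, however, could change my conclusions. Suppose median survival were six hours on day 1, ten on day 3 and four on day 12. I would report a 33% loss when the fall from the peak was 60%. A diet that raised day 12 survival to six hours would seem to prevent all of the loss, having prevented only a third. Three runs would simply reproduce that error.

Can I afford more ages? Dividing 300 worms among four gives 60 exposed animals and 15 solvent controls each. That should give usable medians, and hourly scoring limits what larger groups would add. I do not know that resistance peaks after day 1, but checking costs little.

I will stagger synchronization so that day 1, 3, 5 and 12 adults are tested together in each run. The benchmark will be the drop to day 12 from whichever early age is consistently most resistant, keeping day 1 if none clearly beats it.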